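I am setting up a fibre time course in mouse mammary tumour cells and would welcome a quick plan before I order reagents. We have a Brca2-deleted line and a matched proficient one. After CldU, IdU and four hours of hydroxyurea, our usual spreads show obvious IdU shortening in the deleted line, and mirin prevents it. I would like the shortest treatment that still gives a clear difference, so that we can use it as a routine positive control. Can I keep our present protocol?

You can keep it. An extra S1 nuclease digestion matters when one labelled strand survives and makes degraded forks look intact, as seems to occur under RAD52 inhibition. Your Brca2-deleted cells already show shortening, which means both strands are going and direct spreading can follow the loss.

Harvest both lines after zero, one, two, three and four hours of hydroxyurea, and spread as usual. Plot median IdU/CldU ratios from dual-labelled fibres. Choose the earliest time that separates the lines reliably across independent repeats, and confirm mirin rescue there.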